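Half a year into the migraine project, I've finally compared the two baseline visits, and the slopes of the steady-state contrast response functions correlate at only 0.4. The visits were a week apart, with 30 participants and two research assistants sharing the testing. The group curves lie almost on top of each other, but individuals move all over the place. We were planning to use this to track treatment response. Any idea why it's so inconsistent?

Most likely the individual slopes are noisy estimates, which group averaging hides. I'd check these in order:

1. Correlate slopes from odd and even trials within each visit. If agreement is poor, add trials, pool occipital channels and try area under the curve. If responses peak tightly at Oz, try Oz minus the mean of O1, O2, POz and Iz instead of pooling, to cancel shared noise. This may not steady slopes across days, so recheck between-visit agreement.

2. If within-visit agreement is good, look for whole curves scaling between visits, and compare people who had the same assistant with those who switched. Standardise cap placement, viewing distance and lighting, and keep one assistant per participant.

3. Check headache diaries, since responses can change around attacks. Reanalyse visits at least 72 hours clear on either side, and match time of day and medication.

Plot the between-visit differences too, as a narrow spread between people lowers correlations. If reliability stays at 0.4, stick to group comparisons and average both baselines, giving about 0.57.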